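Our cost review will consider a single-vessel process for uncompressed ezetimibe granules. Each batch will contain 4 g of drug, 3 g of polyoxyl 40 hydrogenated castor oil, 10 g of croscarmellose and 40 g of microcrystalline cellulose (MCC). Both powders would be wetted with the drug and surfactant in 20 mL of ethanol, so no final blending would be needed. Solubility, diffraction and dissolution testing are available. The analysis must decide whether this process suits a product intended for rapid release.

The essential comparator is a batch that receives its MCC only after drying. We will load the solution onto the croscarmellose, dry for 24 hours at 40 °C, collect the 0.297–0.850 mm fraction and blend in the MCC. The single-vessel batch will share that composition and size range, and a dry blend will complete the set.

Drying everything together costs this kind of formulation about half its early release and puts it behind the dry blend. More surfactant does not recover the loss. Solubility and diffraction will play no part in acceptance, since both can look similarly favorable for the fast and slow preparations.

Laboratories report different rankings for different formulations, so we will measure ours. Triplicate portions containing 10 mg of drug will go into 500 mL of 0.05 M acetate buffer, pH 4.5, with 0.45% sodium lauryl sulfate, at 37 °C and a paddle speed of 50 rpm. We will compare the percentage dissolved at 10 and 45 minutes.

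The budget will include a final MCC blending step unless a cheaper preparation matches or exceeds its release.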